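Dear student,

A quick glance at a screen of new RNA-making enzymes might persuade you that the weak ones are useless. Yet such screens often use the mildly alkaline buffer developed for the standard T7 enzyme, and some candidates only work well in mild acid. Whenever one member of a family sets the conditions, the rest risk being undervalued.

That brings me to your plan.

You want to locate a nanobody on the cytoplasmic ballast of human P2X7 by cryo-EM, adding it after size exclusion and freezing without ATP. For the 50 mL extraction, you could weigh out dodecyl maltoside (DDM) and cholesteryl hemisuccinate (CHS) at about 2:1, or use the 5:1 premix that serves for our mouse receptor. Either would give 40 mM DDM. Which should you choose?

The premix earned its place with a different protein, and conditions that suit one relative can leave another far from its best. It is your T7 buffer, with sterol supply in place of pH. The enzymes can't tell us which way to adjust, but experience with P2X7 can: the human receptor needs more CHS than the roughly 8 mM that the premix supplies. You would get convincing extracellular and transmembrane domains with little or no ballast, and might abandon a good nanobody because you couldn't see it bound.

So weigh out the powders. Use 1.02 g DDM and 517 mg CHS Tris salt, for final concentrations of 40 mM and 17 mM, and leave time to sonicate the stock until it dissolves. Keep your later buffers as they are. Unlike someone facing a new enzyme, you needn't begin with a titration, because this concentration works, although nobody has established the optimum. Before you interpret the nanobody density, classify an early dataset and confirm that you have particles with a complete ballast.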